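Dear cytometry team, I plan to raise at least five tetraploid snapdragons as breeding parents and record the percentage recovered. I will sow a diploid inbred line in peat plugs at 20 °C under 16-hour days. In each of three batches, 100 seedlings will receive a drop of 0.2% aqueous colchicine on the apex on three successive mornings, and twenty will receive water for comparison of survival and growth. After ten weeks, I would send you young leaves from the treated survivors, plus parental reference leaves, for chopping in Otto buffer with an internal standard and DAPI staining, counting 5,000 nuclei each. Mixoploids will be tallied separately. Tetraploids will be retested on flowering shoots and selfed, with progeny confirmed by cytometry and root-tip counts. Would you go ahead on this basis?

Thank you for setting out the whole route from seedling to progeny. A cell in the apex will double only if it attempts mitosis while enough colchicine is present. Each drop will dry or run off, and the cells divide at different times, so some will escape. Three successive mornings give repeated opportunities, and 0.2% is a reasonable concentration for apical treatment. Some seedlings will stall or die, but their roots are largely spared, and the water controls will show the cost.

The surviving apex will often be a mixture, in which diploid cells may outgrow doubled neighbours. An early leaf could therefore misrepresent the eventual shoot. Waiting ten weeks and sampling young leaves allows much of that sorting to happen, and you already count mixoploids separately. A subtler risk is that the layer producing gametes differs from the rest of the plant. Retesting flowering shoots and confirming the progeny addresses that directly.

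Once a leaf is chopped, diploid nuclei that have replicated their DNA will stain like unreplicated tetraploid nuclei. However, a diploid or mixoploid should retain its 2C peak, which the parental reference and internal standard will locate. Otto buffer keeps released nuclei stable during short waits, and 5,000 is ample. DAPI's preference for AT-rich DNA does not matter when comparing ploidy within one line.

New tetraploids may set less seed, but cultivated inbred snapdragons are generally self-compatible and produce many seeds per capsule, so reduced fertility is unlikely to prevent confirmation. Five plants from 300 requires a final recovery of just under two percent. That seems attainable even after deaths and chimeras, although the response varies between lines.

Yes, I would go ahead as planned. The remaining risk is mainly a modest yield, with little chance of accepting a false tetraploid as a parent. I am fairly confident that you will obtain five, and more confident that your checks will identify them correctly.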